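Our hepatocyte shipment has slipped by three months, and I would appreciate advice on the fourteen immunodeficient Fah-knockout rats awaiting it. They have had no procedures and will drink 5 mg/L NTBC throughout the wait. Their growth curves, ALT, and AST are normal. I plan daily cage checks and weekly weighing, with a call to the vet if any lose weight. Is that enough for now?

Your rats stay on the full protective dose, so there is no injury phase to time, and your plan is fine. Weight misleads when NTBC is lowered or stopped, because a rat's liver can fail before the scales warn you. For now, keep the medicated water supplied, check and weigh as proposed, and report illness promptly. Calendar-based rescue becomes necessary a week before transplantation, when cycling starts: seven days at 0.2 mg/L, then four at 5 mg/L, verified for your colony and with the low phase never extended.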